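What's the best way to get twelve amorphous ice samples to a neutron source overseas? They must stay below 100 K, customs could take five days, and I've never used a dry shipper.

Use a dry shipper with at least three weeks of static hold time, sent through a specialist cryogenic courier. It holds liquid nitrogen in an absorbent lining and typically stays around 80 to 90 K while upright and charged. Many are only guaranteed below 123 K, however, so test yours against your 100 K limit.

- Contact the facility's sample team first. They may lend you a shipper, and can arrange a customs broker, safety approval and cold storage.
- Weigh the shipper warm and empty. Fill it according to the manual, topping up until the level stops falling, usually over about 24 hours. Pour off the excess and check that it has reached the specified charged weight.
- Rehearse for at least ten days with a sensor at the height of the top sample. Daily weighing gives you the nitrogen loss rate and hold time.
- Pack samples under liquid nitrogen in labelled, vented containers secured low in the canister. Trapped liquid can burst a sealed vial. Drain the shipper completely, then transfer with precooled tools within seconds, wearing a face shield and cryogenic gloves in a ventilated room.
- Ship with the original vented plug and a logger whose probe reads to 77 K. Strap the protective case to a small pallet, since lying sideways can cut the hold time drastically.
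- Ask the courier to confirm IATA special provision A152, which exempts suitable dry shippers with no free liquid and nonhazardous contents. Declare the logger battery and any solutes, and check export and import rules early if you use heavy water.
- Dispatch on a Monday, about two weeks before beamtime. Attach a request not to open it and a phone number, and have the recipient weigh and refill it on arrival.

If the samples are hard to replace, split them between two shippers on separate flights. If your rehearsal cannot hold 100 K for ten days, borrow a better unit or ask about making the samples on site.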